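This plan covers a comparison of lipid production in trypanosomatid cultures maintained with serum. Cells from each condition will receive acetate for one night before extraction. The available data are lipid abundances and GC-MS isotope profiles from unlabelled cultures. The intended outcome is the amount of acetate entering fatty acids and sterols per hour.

Use [1-14C]acetate for the primary comparison whenever predicted 13C excess approaches the scatter among unlabelled controls. Predict that excess by dividing expected tracer carbon incorporation by independently measured pool carbon.

This decision matters most because abundance does not indicate synthesis when cells scavenge lipids. Serum-grown procyclic trypanosomes put similar amounts of acetate into both classes but hold five to ten times more fatty acid. Their endogenous sterols can therefore show clear 13C enrichment while total fatty acids appear unlabelled. Radiocarbon has almost no natural background to obscure incorporation.

We will label for 16 hours with glucose, threonine and leucine held constant, transesterify the extracted lipids and separate the classes by thin-layer chromatography. The rate of label retention will be band dpm divided by the medium's dpm per nmol of total acetate, normalised to hours and cell number.

Parallel 13C cultures will identify the sterols made. Undetectable fatty acid enrichment will yield only an upper bound. The supporting evidence covers one strain and does not test dilution directly, so we will check that bound against our radiolabel rate.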